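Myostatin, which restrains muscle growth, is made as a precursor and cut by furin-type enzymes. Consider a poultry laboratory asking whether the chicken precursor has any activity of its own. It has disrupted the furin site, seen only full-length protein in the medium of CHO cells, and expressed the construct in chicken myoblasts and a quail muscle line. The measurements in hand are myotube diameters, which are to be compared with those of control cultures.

Resistance to cleavage depends on the host as well as the mutation. Muscle cells may cut where CHO cells do not, so a comparison of diameters alone could credit the precursor with the work of a processed product. Human GDF15 R193A escapes in Caco-2 cells, although how often other proteins do so is unknown.

First scan the whole precursor, mature domain included, for pairs of arginines with two residues between them. Predict fragment sizes at 0.11 kDa per residue, adding tags and glycans, and check that your antibody would detect them.

Most importantly, express empty vector and C-terminally tagged wild type and mutant in each muscle culture, keeping CHO as a reference. Blot reduced conditioned medium, because lysates can conceal processing. Within each host, compare mature/(mature + precursor) between constructs, remembering that matrix retention of precursor raises this fraction.

If mature protein remains, try convertase and metalloproteinase inhibitors separately, and test candidate sites with a double mutant that is still secreted. Claim precursor activity only where mature protein is negligible. Otherwise, change the cells or construct.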